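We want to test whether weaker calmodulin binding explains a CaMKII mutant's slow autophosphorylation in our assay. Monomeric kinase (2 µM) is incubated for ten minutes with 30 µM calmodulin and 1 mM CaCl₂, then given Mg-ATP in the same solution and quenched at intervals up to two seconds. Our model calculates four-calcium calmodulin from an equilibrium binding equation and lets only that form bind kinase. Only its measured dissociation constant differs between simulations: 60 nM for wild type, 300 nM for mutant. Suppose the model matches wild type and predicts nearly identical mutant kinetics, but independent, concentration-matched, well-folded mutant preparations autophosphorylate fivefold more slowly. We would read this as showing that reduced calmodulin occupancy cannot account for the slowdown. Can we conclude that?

The inference depends on the mutant being nearly saturated with calmodulin in the real reaction, so the issue is whether it could be poorly occupied while the model says otherwise.

Calcium supply is ample, since 30 µM calmodulin takes up at most 120 µM of the 1 mM present, leaving enough to keep it essentially fully loaded. Ignoring partly loaded forms could matter at low calcium, but has little consequence here. With at least 28 µM calmodulin free, the measured dissociation constants give occupancies of about 99.8% for wild type and 98.9% for mutant. Even if phosphorylation between monomers requires both partners to carry calmodulin, the expected rate difference is only about 2%.

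An equilibrium treatment might also seem doubtful for a two-second reaction, because slow binding could delay the mutant. However, binding has ten minutes to settle beforehand, and Mg-ATP is added to the same solution, so the reaction starts with complexes already formed. Faster dissociation from the mutant would increase exchange without lowering occupancy below the calculated value.

Adding nucleotide could shift the equilibrium, but ATP supplied as its magnesium complex should leave free calcium far above what is needed. Nucleotide may also alter calmodulin affinity, yet a fivefold slowdown would require occupancy to fall to about 45% even when both partners must be bound. That corresponds to a dissociation constant near 35 µM, more than a hundred times the measured value, which is not a credible allowance for assay conditions. Independent, concentration-matched, well-folded preparations address the remaining ordinary explanation of a bad batch.

The mutation could still impair how bound calmodulin activates the kinase, or affect catalysis or recognition of the partner as substrate, but all of these are compatible with the claim as worded. Given that result, you can conclude that reduced calmodulin occupancy does not account for the slowdown under these assay conditions.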